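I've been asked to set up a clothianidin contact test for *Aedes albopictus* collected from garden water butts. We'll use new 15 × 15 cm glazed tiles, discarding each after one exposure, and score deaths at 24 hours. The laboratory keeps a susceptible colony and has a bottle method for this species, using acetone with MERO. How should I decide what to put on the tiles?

Most people would ask about residue from earlier tests, but new tiles used once dispose of that.

The less visible issue is that my only starting point is a formulation with an enhancer, tuned in a different vessel. If killing depends on two ingredients acting together, knowing how much insecticide lies on each square metre doesn't tell me how it will perform elsewhere.

In *Anopheles stephensi*, doses in plain acetone move from bottle to tile reasonably well, whereas MERO-dependent ones can lose one to two orders of magnitude in potency, or a little more. Clothianidin also becomes much more responsive to the amount of MERO. The evidence is narrow and the mechanism unknown, so for *Aedes* this is only a suspicion. If it holds, copying our bottle recipe would make ordinary garden mosquitoes seem resistant. Running the susceptible colony through both formats at matched doses per area should settle it.

I'll choose the diluent before the dose. I'll try 2000 ppm MERO on its own, since I can't assume that this species tolerates it, and come down if it kills. At the accepted level, I'll spread 1.125 ml per tile, covering 500 to about 0.006 mg/m² by fivefold dilution, with an hour's drying and 30 minutes' contact.

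Then I'll add points on the steep part of the curve and look for nearly complete mortality at the top on separate coating batches. My provisional test dose will be twice the colony's tile LC99.9, with the recipe and timings frozen, and reference mosquitoes and bottles accompanying each garden sample.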